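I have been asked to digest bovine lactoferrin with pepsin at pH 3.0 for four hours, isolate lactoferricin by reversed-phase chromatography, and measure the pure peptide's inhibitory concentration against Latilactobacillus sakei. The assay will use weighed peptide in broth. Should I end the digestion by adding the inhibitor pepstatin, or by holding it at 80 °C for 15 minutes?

Heating something before measuring its activity makes me pause, because fragile ingredients can fail and leave only the robust ones working. A crude lactoferrin digest can be about twentyfold less antibacterial after a heat stop than after a stop at pH 8.0, perhaps because its activity depends on components other than lactoferricin.

That error requires something heat-sensitive to contribute to the measurement, however. I will assay only purified lactoferricin, which tolerates this heating, and the other fragments will be discarded anyway.

Pepstatin would just add a compound to remove. I will heat at 80 °C for 15 minutes, cool, purify and assay, reporting the result as the potency of lactoferricin itself.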